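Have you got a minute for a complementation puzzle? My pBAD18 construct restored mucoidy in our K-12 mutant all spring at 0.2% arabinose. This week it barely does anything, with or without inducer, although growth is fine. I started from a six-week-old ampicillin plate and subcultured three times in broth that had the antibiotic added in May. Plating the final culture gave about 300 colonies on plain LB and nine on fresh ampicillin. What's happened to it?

Most of your cells have lost the plasmid. Assuming you plated the same dilution on both, nine out of 300 means only about 3% still carry it, which explains the normal growth and barely visible complementation.

The old broth is the main suspect, helped by the old plate. Ampicillin decays over weeks in stored medium, and beta-lactamase from resistant cells quickly destroys what remains. Three subcultures then gave plasmid-free cells plenty of time to take over, with each transfer carrying more enzyme along.

Streak your glycerol stock onto fresh LB with 100 µg/ml ampicillin, or carbenicillin if you have it, since it is more stable. If there's no frozen stock, retransform the mutant with a spring miniprep. Grow one starter from a single colony, adding the antibiotic that day along with 0.2% glucose to keep the insert repressed. Pellet and wash the cells to remove glucose and beta-lactamase, then go straight into your usual assay with fresh antibiotic and 0.2% arabinose. Include uninduced and empty-vector controls, and use the same temperature as in spring, because K-12 mucoidy is generally stronger at 30°C than at 37°C.

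Repeat the paired plating at the end of that run. Similar counts and restored mucoidy settle it. If resistance drops only after induction, expression is burdening the cells, so try 0.02% arabinose or a shorter induction. If the cells stay resistant but aren't mucoid, make fresh arabinose and sequence the plasmid, including araC and the promoter.

I'd use the nine survivors only as a last resort, since passaging can also favour damaged inserts. Once you have a mucoid clone again, freeze it from an uninduced culture and work from plates less than two weeks old. Repeat this week's assays and any others grown in that broth after long storage.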